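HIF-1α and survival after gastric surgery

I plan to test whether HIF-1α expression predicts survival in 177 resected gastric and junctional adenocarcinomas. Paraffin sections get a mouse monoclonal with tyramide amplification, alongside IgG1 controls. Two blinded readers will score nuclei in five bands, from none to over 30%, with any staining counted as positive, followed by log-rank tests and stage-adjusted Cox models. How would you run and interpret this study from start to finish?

The design supports a straightforward reading: a stage-adjusted hazard ratio above one, with a confidence interval excluding one, would link HIF-1α staining to poorer survival beyond what stage predicts.

Counting any staining as positive could blur that link, especially as tyramide reveals faint expression. This would matter if risk rose only in high expressers and most positive tumours were barely stained. However, your readers record all five bands, so the information is retained. A prespecified trend test and band-by-band hazard ratios will let you examine that pattern without further staining.

Fix the endpoint, covariates and cutoff before unblinding. Stain representative blocks under identical conditions, with a known positive section and concentration-matched IgG1 in each batch. Score nuclei in viable tumour only, report weighted kappa and settle disagreements by consensus. Measure survival from surgery, plot Kaplan-Meier curves and run the log-rank test. Then fit the Cox model, checking proportional hazards and allowing roughly ten deaths per parameter. With 100 deaths and similar group sizes, you would have roughly 80% power for a hazard ratio of 1.75.

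An association that disappears after adjustment suggests that HIF-1α largely tracks stage. A null result with no gradient across bands argues against a strong prognostic effect, within the confidence limits. Run the study as planned, with positive versus negative as the primary comparison and the bands reported alongside it.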